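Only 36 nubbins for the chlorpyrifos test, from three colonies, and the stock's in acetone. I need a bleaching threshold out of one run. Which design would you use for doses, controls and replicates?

I'd use five concentrations plus a solvent control, with six nubbins per group, two from each colony, each in its own glass vessel. Fit a curve and report the threshold as an EC10 with its confidence interval, alongside the better-determined EC50 if you reach it.

Without a range-finder, go wide: 1, 5, 25, 125 and 625 µg/L. That stays below chlorpyrifos's freshwater solubility of roughly 1 mg/L, although it is less soluble in seawater, so verify the top dose. Bleaching can be slow, so I'd plan ten days unless you need a 96-hour value.

Make a separate stock for each dose so that every vessel gets the same acetone, 10 µL/L. The top stock is then 62.5 mg/mL. If yours is weaker, you can go up to 100 µL/L, but solvent effects become more likely. In that case, or if your protocol requires a seawater control, use three seawater and three solvent controls, one per colony in each. Otherwise keep all six as solvent controls, since they anchor the curve.

Use healed nubbins, randomise positions, and hold light and temperature steady. Chlorpyrifos sorbs and volatilises, so precondition the glass, cover it, avoid vigorous bubbling and renew daily with premixed solutions. Have fresh and 24-hour water measured at the low, middle and top doses at least.

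Photograph each nubbin against a grey standard before dosing and daily, so each has its own baseline. At the end, measure symbiont density per unit area as the primary endpoint, with chlorophyll as support. Record tissue loss separately, because sloughing can pass for bleaching. Include colony as a fixed effect, since three is too few to estimate a variance well.

Decide beforehand to extend everything to 14 days if the top dose hasn't paled and controls remain healthy. If there is still no response, report the threshold as above your highest measured concentration for that duration.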